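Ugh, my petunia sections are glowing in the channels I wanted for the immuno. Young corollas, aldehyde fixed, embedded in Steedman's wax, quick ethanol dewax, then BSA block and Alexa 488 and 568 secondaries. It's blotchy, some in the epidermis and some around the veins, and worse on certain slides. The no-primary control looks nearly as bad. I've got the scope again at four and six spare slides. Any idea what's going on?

My best bet is tissue autofluorescence, made patchier by incomplete dewaxing. Epidermal phenolics and lignified xylem glow in those places, and aldehyde fixation adds to it, especially glutaraldehyde. Leftover wax can trap secondary antibody, which would explain the variation between slides. Sticky or aggregated secondaries come third.

Your no-primary control can't separate these, so I'd use four spares, all without primary, and save two:

- Give one your usual dewax and no antibodies.
- Give one a thorough dewax and no antibodies. Use three 10 minute changes of fresh absolute ethanol, the first at 37°C.
- Give one the thorough dewax, your usual block and an hour in secondaries.
- Treat one like the third, but add fresh 0.1% sodium borohydride in PBS before blocking, twice for 10 minutes, then wash well. It releases hydrogen, so use an open jar in the hood and watch for lifting sections.

Allow about three hours, or just do the first two if time is short. At four, image them beside your original control at identical settings.

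Anything glowing on the second slide is autofluorescence. If the second beats the first, or the third beats your old control, keep the longer dewax. If the fourth is cleaner still, fixation is contributing, so keep the borohydride too.

If the third is much brighter than the second, the secondaries are sticking. Spin them for 10 minutes at top speed, dilute to 1:500 or 1:1000, block with 5% serum from their host species, and wash with 0.05% Tween 20. Never let sections dry, as that also causes blotches.

For stubborn autofluorescence, narrow detection to about 505 to 535 nm and 590 to 620 nm, or use the unstained slide for spectral unmixing. Xylem will probably always glow a little. The fallback is moving your weaker target to Alexa 647, after checking that channel for residual chlorophyll while you're at the scope today.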